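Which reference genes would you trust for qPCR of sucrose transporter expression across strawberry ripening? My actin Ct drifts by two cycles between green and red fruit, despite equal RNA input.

My first candidates would be FaCHP1, DBP (a DNA-binding protein gene), histone H4 and EF1α, all of which have been used as strawberry references. None is dependable in every cultivar, so test them in your material and normalise to the geometric mean of the best two or three. I would be wary of GAPDH in a study of sugar metabolism, and of 18S or the 26S-18S spacer, which are poor proxies for mRNA.

Your two-cycle drift is about fourfold. It could be real actin regulation, but ripe fruit also carries polysaccharides and phenolics that inhibit the enzymes and distort absorbance readings. I would sort it out in this order:

1. Run the candidates and actin on at least three biological replicates per stage. If actin alone moves, drop it. If everything shifts together, suspect RNA quality, quantification or reverse transcription.
2. Run a fivefold dilution series of green and red cDNA. Each step should add about 2.3 cycles, and smaller steps at the concentrated end indicate PCR inhibition. An RNA spike added before reverse transcription will reveal inhibition there too.
3. If the samples are at fault, re-extract with CTAB and PVP followed by LiCl precipitation, treat with DNase, check integrity and quantify by fluorescence. Aim for an A260/230 near 2.
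4. Rank the candidates with geNorm and NormFinder, looking for an M value below about 0.5 and no trend with stage. Primer efficiencies should be 90 to 110%, with single melt peaks.

If nothing holds steady, choose genes with flat expression in a published strawberry ripening RNA-seq dataset and validate those the same way.

Sample the same tissue throughout, ideally receptacle with the achenes removed, because their share of the RNA changes as the fruit grows. In octoploid cultivars, also place primers in regions conserved across the homoeologues.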